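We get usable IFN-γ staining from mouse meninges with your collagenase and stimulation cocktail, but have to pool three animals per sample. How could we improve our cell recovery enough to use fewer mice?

My best bet is that you're losing cells during stimulation, transfers and washes. In order, I'd try these changes:

- If you digest first, stimulate the dura whole and digest afterwards, which may keep more cells alive. The gain is uncertain, so compare both orders on a few duras.
- Stain in one 96-well plate, use serum-coated plastics, and spin at 800 g after fixation, when cells pellet poorly.
- Peel under a dissecting microscope, keeping the sinuses, where T cells cluster.
- If fragments remain after digestion, mince finer, press them through the strainer and rinse well.
- If viability is poor, limit digestion to 30 minutes and stimulation to four hours.

To locate the loss, count live CD45 cells with beads after digestion and each later step. Always acquire the whole sample. If single mice still give fewer than about 100 IFN-γ-positive events, pool pairs.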